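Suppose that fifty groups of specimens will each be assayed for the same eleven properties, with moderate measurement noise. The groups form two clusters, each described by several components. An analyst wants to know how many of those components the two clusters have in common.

1. Would congruence below .95 between separate fits establish a difference?

No. Exactly shared components fall short about half the time, even after maximal congruence rotation.

2. What most affects whether joint modeling counts correctly?

Knowing the total number of components matters most. Simulated success approaches 90% with it and is roughly 50% without. Errors favor sharing, particularly when specific components look alike.

3. What should the analyst do?

Fix the total, preferably from prior knowledge. Fit all groups jointly, making successively more components cluster-specific, and count those remaining common once explained variance plateaus.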